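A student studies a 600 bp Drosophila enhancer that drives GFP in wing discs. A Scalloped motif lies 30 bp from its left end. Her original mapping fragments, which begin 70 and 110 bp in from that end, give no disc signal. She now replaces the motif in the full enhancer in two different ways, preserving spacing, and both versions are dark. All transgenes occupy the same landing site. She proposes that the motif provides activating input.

**Question 1. When can silent substitution mutants exaggerate the need for a site?**

They can do so when the enhancer would work with the site's whole neighborhood removed. Substitutions might then be causing local damage that disables the rest, or leaving a neighboring repressor unopposed. That disagreement between substitution and deletion is what calls for inversions and mutations of adjacent sites.

**Question 2. Does that concern apply to her enhancer?**

It does not. Both mapping fragments lack the motif and its surroundings, and both are inactive. The remaining sequence therefore has no detectable activity of its own for a damaged site to suppress. Removal and substitution agree, leaving no discrepancy for further constructs to explain.

**Question 3. What should she report?**

She should give the usual interpretation, that the results support activating input through the motif in this reporter. The shorter fragments also lose neighboring sequence, but the substitutions locate an effect at the motif, and using two makes an accidentally introduced site unlikely. She should present expressing animals out of all transgenic animals examined, with GFP pattern and strength beside the wild type.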